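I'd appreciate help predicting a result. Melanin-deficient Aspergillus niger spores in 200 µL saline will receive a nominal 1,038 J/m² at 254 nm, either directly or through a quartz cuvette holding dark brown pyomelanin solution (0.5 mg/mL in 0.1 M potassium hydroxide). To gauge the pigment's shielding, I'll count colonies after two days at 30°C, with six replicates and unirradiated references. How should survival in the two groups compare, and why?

I'll follow the photons from lamp to colony. The quartz reflects roughly 8% of them but absorbs almost none. Could the potassium hydroxide be doing the shielding? Hydroxide absorbs mainly below about 220 nm, so at 254 nm it is nearly transparent, and it never touches the spores. Cuvette and solvent would have to remove much of the dose to mimic strong protection, whereas losing a tenth should raise survival by less than about twofold.

Next comes the pyomelanin, whose aromatic structure absorbs strongly here. At 0.5 mg/mL, I roughly estimate an absorbance of several units or more across 1 cm. That energy becomes mostly heat, a trivial amount at 0.1 J/cm², and any reactive photoproducts stay inside the cuvette. Light could bypass the pigment, but only if the filled area fails to cover the sample. Photons that do arrive damage DNA in spores lacking their own screen, preventing colony formation.

I expect much higher survival behind the pyomelanin, probably close to the unirradiated references. Directly exposed spores should fall to roughly a few percent or less, depending on strain and clumping. The difference will be overwhelmingly due to the pigment absorbing the ultraviolet light.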